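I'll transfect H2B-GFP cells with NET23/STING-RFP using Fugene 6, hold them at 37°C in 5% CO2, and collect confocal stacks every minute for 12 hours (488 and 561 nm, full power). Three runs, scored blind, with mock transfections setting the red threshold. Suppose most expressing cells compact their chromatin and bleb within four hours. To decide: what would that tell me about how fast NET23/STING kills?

Let's add up the light these cells receive. One stack a minute gives 240 stacks by four hours and 720 by the end. If we assume roughly ten to twenty slices, each cell has been scanned several thousand times by hour four, with both lasers at full power. Excited fluorophores and cellular flavins generate reactive oxygen, and our GFP sits directly on the chromatin. On a typical confocal, that dose is likely to cause heavy bleaching and lethal damage, whose signs include chromatin condensation and blebbing.

So if NET23/STING were harmless, we could still get this very movie. Three runs and blind scoring would faithfully reproduce the injury. As planned, the mocks only set the red threshold, although following them through the same imaging would probably show damage too. Even if red cells died first, we would not have a clean rate, because RFP absorbs additional light and overexpression may make cells less tolerant of it.

We also have a problem with time zero. Four hours is measured from the start of imaging, whereas expression begins at different times in different cells, spread over many hours. Deaths bunched soon after the lasers come on would point towards the microscope.

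We therefore could not say how fast NET23/STING kills. It may well promote death, but the four-hour figure would most likely be dominated by phototoxicity. We should reduce the lasers to the lowest usable power, take a few slices every ten to fifteen minutes, and confirm that mock cells and cells expressing a control envelope protein with RFP survive and divide over the full recording. Then we can time each cell from its first detectable red signal to compaction and blebbing. Parallel transfected dishes kept dark and sampled at intervals for a death marker, including floating cells, would tell us whether that timing holds without illumination.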